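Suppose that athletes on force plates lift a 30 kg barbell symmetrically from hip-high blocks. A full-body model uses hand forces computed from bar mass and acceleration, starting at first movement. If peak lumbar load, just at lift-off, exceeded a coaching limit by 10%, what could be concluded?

**Model answer.** Little, so far. One input is imposed, and errors in imposed terms pass into whatever is estimated. In tumour fluorescence imaging, forbidding the background to rise with wavelength pushes stray lamp light into the fit, probably understating weak signals.

Here the blocks are assumed to carry nothing once the bar moves. Any lingering support is charged to the spine, so the breach could be false.

With boxes, mass-based forces can inflate peaks in the first and last quarters of handling by up to about 25%, and shift them towards pickup or placement. Reports are mixed, and barbells need their own check. The maximum vertical pelvis residual, the model's artificial balancing force, should be below 5% of peak net external force, whatever the average shows. Confirm the peak with measured hand forces before declaring a breach.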